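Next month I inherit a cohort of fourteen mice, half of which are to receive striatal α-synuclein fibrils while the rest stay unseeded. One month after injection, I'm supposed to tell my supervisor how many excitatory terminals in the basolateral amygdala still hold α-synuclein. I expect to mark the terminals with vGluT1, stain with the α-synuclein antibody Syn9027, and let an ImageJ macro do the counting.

The macro's count will come from one antibody's signal crossing one threshold. In this seeded amygdala, Syn9027 labels about three quarters of vGluT1 terminals, but Syn1, binding another α-synuclein site, labels about a quarter. Both dim by roughly a third, and I have no grounds yet for trusting either count more.

I'll add Syn1 on adjacent sections, pick terminals by vGluT1, scale intensities to each antibody's unseeded mean, and rerun the macro at several shared thresholds above background. My supervisor will get intensity and positive fraction for both, with no terminals declared empty on one stain.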